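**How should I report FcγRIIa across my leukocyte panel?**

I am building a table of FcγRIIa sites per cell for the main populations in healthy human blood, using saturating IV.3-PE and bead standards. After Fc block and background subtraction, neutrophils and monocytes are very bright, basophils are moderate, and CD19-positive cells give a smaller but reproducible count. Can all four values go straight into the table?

**Best answer:** Not yet. At saturation, IV.3 also recognizes FcγRIIb, which probably explains your B cells and inflates your basophils. Neither Fc block nor subtraction removes that binding.

Keep your Fc block if it is validated, and follow it with unlabeled 2B6 N297Q, an aglycosylated anti-FcγRIIb antibody, at 10 µg/mL. After about 15 minutes on ice in azide buffer, add IV.3 without washing. Do this in all tubes that supply a count.

Not every lab sees the same effect, so confirm that your B cells become nearly negative while monocytes barely move.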